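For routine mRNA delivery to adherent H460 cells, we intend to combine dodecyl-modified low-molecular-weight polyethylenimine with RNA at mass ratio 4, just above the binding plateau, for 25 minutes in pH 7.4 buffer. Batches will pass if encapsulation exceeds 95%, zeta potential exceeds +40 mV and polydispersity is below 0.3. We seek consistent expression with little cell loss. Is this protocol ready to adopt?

Review: Every acceptance criterion here is a stand-in for good dispersion, and none states how big the particles are. A population can be well loaded, highly charged and fairly uniform while consisting of large agglomerates. These probably reach cells by sinking, giving a greater exposure than small particles would.

Your ratio sits where binding is satisfied but dispersion may not be. A damaging batch could pass all three tests, and its strong expression would seem to vindicate it, so I wouldn't approve this yet.

Low ratios of lipid-bearing polycations can aggregate with exactly these credentials, and then exceed much higher ratios in both toxicity and transfection. Add diameter at 25 minutes to the criteria, ideally measured in medium as well, and compare ratios 4, 8 and 16 at constant RNA. Should 4 be micron-sized, prepare it again near pH 5.4 at the same composition, with controls for buffer and polymer separately. Shrinkage accompanied by improved viability would implicate aggregation. For routine use, try a higher, dispersed ratio first.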